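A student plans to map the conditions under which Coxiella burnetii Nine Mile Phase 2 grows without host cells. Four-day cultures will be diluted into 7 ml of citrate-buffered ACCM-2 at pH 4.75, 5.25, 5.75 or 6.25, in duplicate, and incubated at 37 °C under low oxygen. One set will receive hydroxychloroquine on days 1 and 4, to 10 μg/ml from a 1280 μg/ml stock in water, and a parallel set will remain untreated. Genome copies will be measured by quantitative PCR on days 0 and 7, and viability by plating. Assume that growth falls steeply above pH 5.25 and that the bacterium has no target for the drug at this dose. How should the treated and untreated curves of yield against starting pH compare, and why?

Hydroxychloroquine is a weak base that inhibits Coxiella in infected cells by accumulating in the acidic vacuole and raising its pH. With no host cells and no bacterial target, it could act here only by changing the medium. Since growth falls steeply above pH 5.25, it is worth checking whether it could shift the pH appreciably.

A dose of 10 μg/ml is roughly 25–30 μM, so two doses give at most about 60 μM. Even at two protons per molecule, that would consume only about 0.1 mM of acid, against tens of millimolar citrate, which buffers well across this range. The shift would be roughly 0.01 pH unit or less, and smaller still with the usual sulfate salt. Each addition is about 55 μl in 7 ml, a negligible dilution of under 1%.

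The treated and untreated curves should therefore coincide within experimental error, by both quantitative PCR and plating, with high yields at pH 4.75 and 5.25, much less growth at 5.75, and little or none at 6.25.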